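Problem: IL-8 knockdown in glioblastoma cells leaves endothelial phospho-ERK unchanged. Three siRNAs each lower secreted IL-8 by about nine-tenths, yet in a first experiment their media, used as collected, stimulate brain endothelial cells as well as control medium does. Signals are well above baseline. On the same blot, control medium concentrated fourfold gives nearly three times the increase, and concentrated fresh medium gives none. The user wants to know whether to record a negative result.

Assessment: An unchanged response can mislead when the medium is so potent that residual ligand and other factors hold ERK at its maximum. Such media must be titrated and compared at a shared submaximal dilution. Here, however, concentrating the control medium raises the response substantially. The medium as collected is therefore well below the plateau, and losing a major stimulus should show. Diluting it would only push the signal towards baseline. Keep the undiluted comparison.

Action:

1. Prepare independent batches of control and knockdown media, matching cell density, medium volume and conditioning time. Confirm IL-8 depletion by ELISA for every siRNA.

2. Warm the media and use them undiluted, completely replacing the starvation medium with 1 mL per well of a 12-well plate. Include fresh serum-free medium as the baseline.

3. Lyse at 5 minutes and quantify phospho-ERK against total ERK. Look for a partial decrease, since many factors feed this pathway.

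4. Cross-check by adding an IL-8 neutralising antibody to control medium. Separately, treat the endothelial cells with 200 nM SB225002 for 45 minutes before stimulation to block CXCR2. If receptor blockade reduces the signal more than knockdown does, consider residual IL-8 or another ligand of that receptor, such as Gro-α.

5. If replication reveals a small decrease, add recombinant IL-8 back to the concentration in control medium and see whether the signal returns.

Interpretation: If the replicates and the antibody agree with the first experiment, record that IL-8 makes no detectable contribution to acute ERK activation under these conditions. State that the medium was undiluted and submaximal, and give the uncertainty, because a small effect could lie within it. The finding does not settle what IL-8 does to permeability or inside a tumour.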